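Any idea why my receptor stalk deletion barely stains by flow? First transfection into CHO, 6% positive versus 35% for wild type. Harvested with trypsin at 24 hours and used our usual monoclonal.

Most likely the mutant reaches the surface poorly, or your monoclonal no longer sees it well. One transfection can't separate these from a technical problem.

1. The deletion may impair folding or export. Strong staining only after permeabilisation would support this. Try 48 hours, a day at 30 to 32 °C, or replacing the stalk with a flexible linker.
2. The epitope may be missing or too close to the membrane. Check where it maps, and try an antibody against the distal domain or a tag placed after the signal peptide.
3. The mutant may have transfected less well. Check the DNA quality, sequence the whole insert and include a GFP plasmid at about a tenth of the total DNA.
4. Trypsin may cleave the mutant more readily. Lift the cells with 2 to 5 mM EDTA in PBS instead.

I'd repeat both constructs with GFP, harvest with EDTA at 48 hours, and stain intact and permeabilised cells, ideally with both antibodies. Compare median fluorescence within the GFP-positive gate, since percent positive can exaggerate a modest shift.

If everything stays dim, run a western. Little protein suggests poor expression or degradation, while a wholly Endo H-sensitive band points to ER retention, provided the receptor is N-glycosylated.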